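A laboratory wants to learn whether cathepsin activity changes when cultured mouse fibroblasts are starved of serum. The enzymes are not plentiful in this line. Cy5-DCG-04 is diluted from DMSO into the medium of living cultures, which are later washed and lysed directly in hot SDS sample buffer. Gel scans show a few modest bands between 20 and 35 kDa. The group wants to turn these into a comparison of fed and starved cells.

Start from the events that produce a band. The probe must reach a protease, react with its active-site cysteine and remain attached during electrophoresis. The signal thus depends on delivery and on the amount of active enzyme, with any stray labelling added on top.

Standard Cy5-DCG-04 is an ethyl ester. When it is added to a detergent extract, the ester offers no delivery advantage and may persist, labelling unrelated proteins that swamp scarce targets. That is the circumstance in which prior hydrolysis with NaOH is worthwhile.

Here the probe goes onto living cells. The ester helps it enter, and cellular esterases then release the acid. Hydrolysing it beforehand would add a charge and could hinder uptake. Lysis in hot SDS ends the enzymatic reaction, so there is no stage of labelling in an extract. The laboratory should keep using its DMSO stock as it is.

The measurement follows from the same reasoning.

1. Prepare independent replicate cultures for both conditions, with matched cell densities.
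2. Pretreat a control well for each condition with a cell-permeable inhibitor such as E-64d, and give the others vehicle. This reveals the signal that does not depend on protease active sites.
3. Add untreated probe at the same concentration and for the same time throughout. Use identical medium during labelling so that serum does not alter probe availability.
4. Wash the cells, lyse them in hot reducing sample buffer and load equal amounts of protein.
5. Scan below detector saturation, then stain for total protein and normalise each lane.
6. For each competed band, calculate specific signal as the vehicle signal minus the inhibitor signal. Divide the starved value by the fed value.

This ratio describes active enzyme accessible to the probe. Starvation can also change uptake, so bear that in mind when interpreting a small difference.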